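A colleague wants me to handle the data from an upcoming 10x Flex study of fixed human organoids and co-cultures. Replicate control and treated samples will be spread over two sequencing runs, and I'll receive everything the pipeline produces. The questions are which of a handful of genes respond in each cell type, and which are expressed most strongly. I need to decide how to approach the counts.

I shouldn't assume that a gene's probes share its counts evenly. In pancreatic organoid cultures and co-cultures run with Human Transcriptome Probe Set v1.1.0, one can carry nearly all the signal, and the default sum gives no hint of it. How often it gets that extreme is unsettled, so I'll inspect our well-detected key genes.

From the raw probe-by-barcode matrix, I'll pool each probe by sample and cell type, including types that should lack the gene. I'll compare totals first and normalized treatment fold changes second. Where the changes agree, the sums stay, since a constant factor cancels. I'll need another assay where they differ beyond replicate scatter, where weak probes are too sparse to tell, or where negative cells clearly exceed ambient levels.

Why would the probes be so uneven? Most likely they differ in efficiency, but that is untested. A weak one could sit on a seldom-used isoform, or a strong one could pick up a related transcript. My check won't distinguish these. That doesn't alter the check, but it does stop me from treating the strongest probe as correct. Filtering might discard real signal or keep the wrong signal.

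I can still use filtering as a second analysis, knowing it hasn't been shown to be better. I'd take each probe's raw mean over all cells, zeros included, and remove those below 20% of the gene's highest. Then I'd average what remains per gene in each cell and normalize. I'd expect about 30% to go, some perhaps from noise in barely detected genes. If our two runs keep different probes, I'd try a shared list first. I'd compare conclusions against the sums and examine probes wherever they differ, remembering that both versions lean on any dominant probe, so agreement can't validate it. Models needing integers get the sums.

Even balanced probes don't guarantee equal detection between genes. I'll report concordant responses from the sums and ask my colleague to save material now for independent confirmation of any ranking.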